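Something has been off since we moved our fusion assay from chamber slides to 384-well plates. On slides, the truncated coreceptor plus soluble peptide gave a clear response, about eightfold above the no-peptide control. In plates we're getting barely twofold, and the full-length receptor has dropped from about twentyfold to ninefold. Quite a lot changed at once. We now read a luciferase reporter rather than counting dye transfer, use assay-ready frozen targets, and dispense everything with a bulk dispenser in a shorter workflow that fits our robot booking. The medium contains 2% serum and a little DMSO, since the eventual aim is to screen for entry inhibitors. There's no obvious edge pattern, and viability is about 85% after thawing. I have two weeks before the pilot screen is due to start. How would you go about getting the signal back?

My first suspect is the shortened workflow. Luciferase needs hours of expression after fusion, and freshly thawed targets can be viable yet fuse poorly. Both would lower the full-length signal and could hit the less efficient peptide rescue harder.

Check raw counts first, since weak positives suggest timing or cells, while high negatives suggest reporter background. Then test these, with full-length, no-peptide and Env-negative controls:

- Compare just-thawed, overnight-recovered and cultured targets, reading at your current time, 6 to 8 hours and overnight. If recovery helps, plate the day before your booking.
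- Restore any cool preincubation you cut. For truncated CCR5, compare direct 37°C coculture with two hours at about 27°C before warming, with peptide present throughout. Receptor engagement appears to be slow and to need bound peptide, though the gain depends on the Env. The hold can run off the robot, with test compounds already added.
- Compare hand pipetting with dispensing. Peptide can stick to tubing and cells settle, so prime generously, stir gently and dispense slowly. A brief spin at 100 g encourages contact.
- Retitrate peptide up to about four times the slide concentration, adding it at cell mixing and allowing for later dilution.
- Compare your medium with the slide medium, with and without DMSO, keeping DMSO at or below 0.5%.

Run a slide alongside to confirm the reagents still work. In week two, test the best conditions on full plates over three days with a known entry inhibitor. Aim for a Z′ of at least 0.5 rather than the old fold change. If rescue remains marginal, screen on full-length cells and use the truncated line for follow-up.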